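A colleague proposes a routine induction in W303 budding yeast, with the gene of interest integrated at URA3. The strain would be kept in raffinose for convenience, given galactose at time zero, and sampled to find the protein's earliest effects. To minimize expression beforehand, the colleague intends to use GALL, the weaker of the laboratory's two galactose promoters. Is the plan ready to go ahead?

The promoter and the maintenance medium should both change. In raffinose, GALL is leakier than full-length GAL1, although its induced output is about 50 times lower. It would therefore add to the early expression that the plan aims to prevent. Any substitute should be judged with a stable fluorescent reporter in the real pre-induction medium, since glucose or a degron would mask this leak. I recommend proceeding with one integrated copy of full-length GAL1, keeping the strain on glucose and moving it into raffinose only to prepare each induction.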